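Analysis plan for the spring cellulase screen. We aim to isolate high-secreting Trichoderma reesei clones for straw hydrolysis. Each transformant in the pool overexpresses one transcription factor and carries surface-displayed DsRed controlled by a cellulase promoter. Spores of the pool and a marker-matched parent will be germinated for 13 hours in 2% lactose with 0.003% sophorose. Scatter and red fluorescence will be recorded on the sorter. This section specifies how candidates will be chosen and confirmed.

Early sorting can miss improvements in glycosylation, protein degradation or metabolism, probably because those processes become limiting only when secretion is heavy. Such libraries call for days of induction and sorting as protoplasts. Our pool varies transcription factors, whose effects can already be seen in germlings, so the 13-hour sort will proceed.

We will gate single germlings, compare their fluorescence with the parent's and deposit the brightest individually. Candidates will be confirmed by flask endoglucanase activity around day five, normalized to mycelial protein, alongside the parent and randomly picked transformants.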